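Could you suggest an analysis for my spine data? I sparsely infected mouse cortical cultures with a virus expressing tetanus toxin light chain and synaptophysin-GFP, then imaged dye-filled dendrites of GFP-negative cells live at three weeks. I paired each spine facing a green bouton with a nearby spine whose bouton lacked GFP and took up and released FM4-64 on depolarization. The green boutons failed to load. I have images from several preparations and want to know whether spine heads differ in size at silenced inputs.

Tetanus toxin can cleave VAMP2 at expression levels too low for its reporter to be seen. When controls are chosen only for lacking GFP, they can therefore include silent terminals, which pull the difference toward zero. That situation calls for sister cultures given a reporter-only virus.

Each of your control boutons, however, took up and released FM4-64. You have direct evidence that they recycle vesicles, so go ahead with the neighbor comparison.

1. Outline spine heads with the GFP and FM channels hidden, so that input identity cannot influence the boundaries.
2. Subtract the control spine's area from the silenced spine's area in each pair.
3. Average these differences within each cell and then each coverslip, because spines on one neuron are not independent.
4. Estimate the mean difference and its confidence interval, accounting for culture preparation.

Your pairs share a postsynaptic cell and a network, which suits a question about local effects. State the FM criterion in your methods, and read a null according to the effect sizes its interval excludes.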